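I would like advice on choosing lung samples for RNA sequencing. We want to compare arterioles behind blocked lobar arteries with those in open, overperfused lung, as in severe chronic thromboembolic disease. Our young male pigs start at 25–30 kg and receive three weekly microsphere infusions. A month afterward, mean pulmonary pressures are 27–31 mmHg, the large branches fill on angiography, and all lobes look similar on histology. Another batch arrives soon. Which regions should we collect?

Mild pressures with open large branches arise when particles travel to the periphery and block scattered small vessels. Your pigs therefore lack the two territories you want to compare, and no sampling scheme can recover them. More beads, even mixed with short threads, would risk acute heart failure without reliably blocking a lobar artery.

For the next batch, switch to 15 cm lengths of sterile size 0 silk, with nothing added. Long strands probably entangle, which would explain why they persist centrally as fibrin-covered plugs.

1. Prepare 30 lengths for each session. Anesthetize the pig and keep it normocapnic on room air.
2. Seat a long 6 Fr sheath in the chosen pulmonary artery, with a Y-connector in place of its valve and a slim catheter recording pressure.
3. Drive in one length at a time with a forceful flush from a 10 mL saline syringe. Most sessions take 15–30.
4. Work on the left in week one, the right in week two and the left in week three. Keep right-sided delivery past the cranial lobe branch, because that lobe will supply your overperfused tissue.
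5. Halt once mean pulmonary pressure exceeds 40, 45 and 50 mmHg, respectively. Declining output, a systemic mean under 60 mmHg or complete occlusion means halting earlier. Budget for some deaths regardless.
6. Wait four weeks, then check for a mean of about 50 mmHg. Resistance, calculated as (mean pulmonary pressure − left ventricular end-diastolic pressure) / cardiac output, should be around 10 Wood units. Low values should prompt a search for where the strands went.

Collect paired samples from the right cranial lobe and from lung beyond plugs confirmed by angiography and dissection. Because the method has little independent validation, verify medial thickening in the spared arterioles before paying for sequencing. Include shams, sample away from the silk, and remember that inflammatory transcripts may reflect a foreign-body response.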